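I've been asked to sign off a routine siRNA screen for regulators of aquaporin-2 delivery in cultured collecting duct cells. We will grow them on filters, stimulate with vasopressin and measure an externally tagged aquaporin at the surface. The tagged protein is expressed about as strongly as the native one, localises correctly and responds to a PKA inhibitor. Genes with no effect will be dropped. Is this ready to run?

Reading down the validation list, I see three ways in which the copy resembles the original, and none involves silencing a gene. Yet that is all we'll be doing. Agreement under one challenge needn't carry over to another, and a screen that discards its negatives never discovers what its detector missed. We could drop real regulators of the native channel and still have tidy plates.

My reason for taking this seriously is GLUT4. In adipocytes, a tagged version can satisfy equivalent checks and be largely blind to knockdowns that affect the endogenous transporter. That rests on one construct, and the contributions of tag, promoter, extra protein and normalisation haven't been separated. I therefore can't assume that aquaporin behaves alike, or design the problem away.

I'll ask for a pilot before signing. We'll deplete about ten established regulators in tagged and parental cells, to comparable levels, and measure native surface aquaporin in the parental cells by biotinylation. Transferrin receptor, measured in both, will show whether the lines otherwise respond alike. I'll express everything relative to non-targeting siRNA and regress tagged-line responses on parental ones. A slope near one, with only replicate-sized scatter, gets my approval. Any negative that matters will still be repeated in cells without the tag.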